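A volunteer sees a beach photograph, slightly different from one shown earlier, and presses "new". Did she notice the change, or fail to remember the first beach at all? The usual scoring rewards both, so forgettable pictures can look well discriminated. Offering a "similar" button helps to separate the two. The general difficulty is that there are two routes to a high score, and only one interests us.

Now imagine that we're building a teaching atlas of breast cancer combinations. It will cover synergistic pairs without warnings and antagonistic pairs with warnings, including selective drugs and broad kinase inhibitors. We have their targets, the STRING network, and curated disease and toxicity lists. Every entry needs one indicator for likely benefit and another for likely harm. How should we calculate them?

You might suggest shortest-path distance to each list. But there may be two routes to being close, and a group that often takes the irrelevant one gets credit it hasn't earned. Targets can sit specifically beside toxicity genes, which is our volunteer noticing the change. Or they may be so numerous or central that they sit beside everything, which is her scoring by forgetting.

That second route is still a conjecture. The pattern, however, is that synergistic, unflagged pairs tend to lie closer to both lists. That tendency is less clear in breast cancer than in several other cancers, but our atlas could still paint its best combinations as its most harmful.

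So we won't label closeness as risk. We have no extra button to offer, but we can ask where influence preferentially goes. Keep edges above 400, and run a random walk from each pair's targets with a restart probability of one half. Rank the other genes, cut at the elbow, and calculate enrichment separately for each list. Use disease enrichment as a rough indicator of benefit, and general toxicity and liver injury enrichment for harm. Keep heart and nerve toxicity out of that indicator, because they can remain inverted even after propagation.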